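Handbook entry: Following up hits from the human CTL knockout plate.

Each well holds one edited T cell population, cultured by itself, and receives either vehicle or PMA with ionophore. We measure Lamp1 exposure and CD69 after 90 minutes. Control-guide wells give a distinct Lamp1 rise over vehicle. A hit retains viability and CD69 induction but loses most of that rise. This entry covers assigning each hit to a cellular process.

A hurried report would label every hit a fusion factor, although missing or stranded granules give the same readout. The broader conclusion of a secretory defect is sound. It becomes unsafe in cocultures, where poor integrin attachment can suppress Lamp1 despite the drugs and leave CD69 untouched. This plate offers no target to attach to, so follow the standard secretory workup.

1. Repeat with an independent guide to exclude off-target editing. Keep the vehicle wells, because experience with drug-induced release differs among labs and each new donor needs a verified response.

2. Measure total Lamp1, perforin and granzyme B, because a cell with few granules has little to expose.

3. Measure granzyme activity in the supernatant to confirm reduced release independently of antibody staining.

4. Track labelled granules near the membrane during drug stimulation. Score arrival, dwelling and discharge separately, since these distinguish transport, docking and fusion.

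5. Express a guide-resistant copy of the gene. Recovery ties the affected step to the intended edit.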